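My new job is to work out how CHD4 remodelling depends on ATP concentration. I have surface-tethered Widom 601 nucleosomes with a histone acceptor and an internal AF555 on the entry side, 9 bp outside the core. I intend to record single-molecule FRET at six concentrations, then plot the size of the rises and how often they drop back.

This curve won't start at zero. On such nucleosomes, CHD4 binding without ATP gives roughly half the rise, and resets follow about as often, so counting every event would invent activity at low ATP. I need enzyme-only and enzyme-plus-AMP-PNP recordings, neither of which allows hydrolysis.

That entry dye also reduces sliding. Labs get differing results, so I'll test my batch beside an unlabelled match in a native-gel sliding assay, staining both alike. Against ATP concentration, I'll plot only the rise exceeding my two controls.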